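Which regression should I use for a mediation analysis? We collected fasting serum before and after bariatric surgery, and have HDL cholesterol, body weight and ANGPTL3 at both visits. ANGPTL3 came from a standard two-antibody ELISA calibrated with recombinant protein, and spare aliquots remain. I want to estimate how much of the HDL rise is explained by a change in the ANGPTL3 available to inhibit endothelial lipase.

Best answer: Remeasure your aliquots for trimeric ANGPTL3, and use trimer change as the mediator. Your ELISA's standard is mostly active trimer, but its serum signal appears to come largely from full-length monomer, thought unable to inhibit the lipase. Surgery might alter their proportions, which no regression on totals can recover.

Capture and detect with the same monoclonal, so that molecules with only one epitope stay silent. Before modelling, confirm a single early peak in size-fractionated serum, a clear response to spiked trimer, and almost none to spiked monomeric mutant.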